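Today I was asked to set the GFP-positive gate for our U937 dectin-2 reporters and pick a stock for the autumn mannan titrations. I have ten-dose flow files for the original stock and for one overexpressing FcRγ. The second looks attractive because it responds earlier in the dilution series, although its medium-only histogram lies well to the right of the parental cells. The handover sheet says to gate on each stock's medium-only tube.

That gate could hide a real response. With surplus adaptor, dectin-2 is probably sensing glycans already in the culture. The precedent is narrow, so I will check by comparing ordinary medium with 25 mM mannose and 25 mM galactose, waiting 48 hours for GFP to clear before a 16-hour mock stimulation. Loss of signal with mannose alone would support binding, as long as an unrelated pathway still works.

Nor should EC50 pick my stock, because sensitization can add noise along with brightness. I will choose by dose–GFP mutual information, maximized over dose weights.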